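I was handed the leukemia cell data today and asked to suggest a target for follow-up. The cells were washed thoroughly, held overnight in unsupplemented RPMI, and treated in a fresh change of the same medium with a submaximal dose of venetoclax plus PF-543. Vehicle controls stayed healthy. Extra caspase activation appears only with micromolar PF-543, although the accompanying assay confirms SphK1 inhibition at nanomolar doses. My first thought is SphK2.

Can I take that dose requirement at face value? With FBS in the wells I couldn't, because its sphingosine-1-phosphate might cover for inhibited SphK1, and I would need to try 100 nM in delipidated serum. But these washed cells sat in plain RPMI, which contains none of that lipid. There is nothing to strip out.

I'll read the curve normally. SphK1 inhibition alone isn't enough here, and SphK2 is a reasonable lead. Since micromolar PF-543 could also hit something else, I'll propose depleting SphK2 and measuring the venetoclax response with and without nanomolar inhibitor.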